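A reagent added to watch a living process can also push on it. I've been reading about two cases.

Endothelial cells release a clotting protein from granules, and an antibody used to mark the exits traps it there. Add an actin-disrupting drug and granules fuse with one another far more often, probably because stuck cargo delays membrane recovery. The drug gets credit for a joint effect.

Bacteriologists follow metal export by loading cells with an isotope, then adding plenty of unlabelled metal. Near growth-inhibiting levels, this chase can slow the label's exit, possibly by impairing the cells or diluting the tracer inside them. In both cases, the assay helps make its own result.

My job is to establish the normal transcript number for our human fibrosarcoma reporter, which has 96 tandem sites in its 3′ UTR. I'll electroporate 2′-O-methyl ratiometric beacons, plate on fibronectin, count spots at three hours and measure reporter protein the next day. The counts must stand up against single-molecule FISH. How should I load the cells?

Every cell I measure will have a reagent sitting on the molecule of interest, so any influence it has will enter my definition of normal. The beacon corresponds to the antibody or the chase, and expression to granule fusion or metal export. Unlike the antibody, it can't wait until after fixation if I want live images, so I must manage its dose.

The analogies don't supply a direction. It happens that in this line, 1.6 µM or more raises mRNA and protein by 24 hours, probably by stabilising the transcript. My baseline would be too high, and FISH wouldn't object, since it counts the same RNA.

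Fortunately, detection levels off below that dose. I'll titrate from 0.05 to 5 µM and find where the fraction of FISH spots detected stops climbing. Separately, I'll compare quantitative RT-PCR and flow cytometry with cells electroporated without probe, at three and 24 hours. I'll take the lowest plateau dose that changes neither, expecting 0.4-0.8 µM.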